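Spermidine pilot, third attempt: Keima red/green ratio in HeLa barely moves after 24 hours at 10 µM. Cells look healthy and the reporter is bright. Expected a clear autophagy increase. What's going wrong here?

My best bet is that 10 µM spermidine is too weak a stimulus. About 100 µM is more usual in cultured human cells, and even then the response can be modest. However, a bright reporter doesn't prove that you can detect flux, so test that alongside the dose.

Run one plate with vehicle, spermidine at 10, 30 and 100 µM, and 250 nM Torin 1 with and without 100 nM bafilomycin A1. Include 1 mM aminoguanidine in the spermidine wells and a matched control, because amine oxidase in bovine serum converts spermidine into toxic aldehydes and peroxide. Read at 6 and 24 hours, and continue the spermidine wells and their controls to 48.

The results should separate these causes:

1. The dose or exposure is insufficient. If Torin works and spermidine responds only at higher doses or later times, adopt that condition, provided viability holds. Cytosolic Keima accumulates slowly in lysosomes, so weak induction takes time to show.

2. The spermidine is being lost. If 10 µM works with aminoguanidine, serum was probably consuming it. Stocks also oxidize, so prepare fresh solution from the trihydrochloride and freeze single-use aliquots.

3. The measurement is missing the change. If Torin fails too, check that you excite near 440 and 560 to 590 nm, collecting both near 620 nm. Cells must be live, since fixation abolishes the pH gradient. Exclude saturated cells and calculate background-subtracted ratios per cell. Bafilomycin should lower the ratio.

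4. The reporter follows the wrong cargo. If your construct is mt-Keima, it measures mitophagy, and HeLa cells have essentially no Parkin. Use cytosolic Keima for bulk autophagy.

If Torin works but spermidine stays flat, blot for LC3-II with and without bafilomycin for the final 2 to 4 hours. If that also shows no extra flux, accept that spermidine does little in your HeLa conditions and try another cell line rather than repeating the pilot.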